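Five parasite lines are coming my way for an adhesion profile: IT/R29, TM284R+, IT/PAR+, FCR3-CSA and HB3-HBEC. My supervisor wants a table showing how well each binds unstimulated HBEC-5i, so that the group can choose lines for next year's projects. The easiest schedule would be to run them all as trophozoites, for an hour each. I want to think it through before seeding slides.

I should sort these by rosetting first. FCR3-CSA and HB3-HBEC don't rosette and show no clear benefit from a ring start, so the hour suits them. The other three do rosette, and my easy schedule could put a real binder in the negative column. IT/R29 looks like background after an hour but binds something like eight times as much when left overnight from rings. For TM284R+, that advantage rests on anecdote. Knobless IT/PAR+ binds under neither protocol, so I expect nothing there.

Not every lab gets the same result, so I need to see the difference at my own bench. I'll run both starts for the rosetting lines, with FCR3-CSA as my positive control and a known nonbinder as my negative.

First I'll grow HBEC-5i to more than 70% confluence in eight-well chamber slides. Then I'll adjust unpurified rings to 5% parasitemia and 1% hematocrit in the cells' own medium, supplemented DMEM-F12 plus 10% fetal bovine serum. Each well gets 500 µl and a night at 37°C in 5% CO₂. The trophozoite slides get one hour. I'll use identical medium and washing, with no agitation, because rosettes masking the infected cells is only the probable cause, and handling could contribute.

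To wash, I'll pull off the chambers and leave each slide inverted on tube lids for 30 minutes in a 90-mm dish with 10 ml of warm RPMI, bicarbonate-free and at pH 7.2. The negative should clear. FCR3-CSA staying put won't guarantee that weaker binders have stayed too.

I'll count ten fields per well, since IT/R29 will be sparser than FCR3-CSA and bunched on a few endothelial cells.

My table will state the protocol beside every value. Where both starts fail despite a good positive control, I'll examine washing losses before entering a negative. Where both bind similarly above background, I'll keep the hour. Where rings clearly do better, I'll report and recommend overnight coculture.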